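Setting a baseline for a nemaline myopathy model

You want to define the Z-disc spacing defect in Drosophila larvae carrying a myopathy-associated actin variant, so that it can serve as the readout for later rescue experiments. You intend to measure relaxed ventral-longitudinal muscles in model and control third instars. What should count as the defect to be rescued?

Estimate how much of the spacing difference size could explain before calling it a defect. Smaller larvae have more closely spaced Z-discs, very likely even within one instar, so better growth could pass for rescue. Not every lab gets the same result, so plot spacing against fibre length for one muscle in about 20 identically prepared controls of varied size. Multiply the slope by the gap in mean fibre length between genotypes. Unless the product is clearly negligible, compare fibres of similar length, and use that comparison as your baseline.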